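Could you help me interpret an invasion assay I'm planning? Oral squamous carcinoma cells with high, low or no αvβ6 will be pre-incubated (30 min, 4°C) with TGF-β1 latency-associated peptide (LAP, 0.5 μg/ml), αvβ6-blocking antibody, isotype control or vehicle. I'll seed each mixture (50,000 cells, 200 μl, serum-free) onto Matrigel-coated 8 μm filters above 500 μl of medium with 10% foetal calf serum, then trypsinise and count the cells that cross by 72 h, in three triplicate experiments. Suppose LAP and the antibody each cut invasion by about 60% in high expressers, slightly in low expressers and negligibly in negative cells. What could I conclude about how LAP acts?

LAP carries an RGD motif that binds αvβ6 tightly. At 0.5 μg/ml, roughly 7 nM of dimer, it could plausibly occupy much of the receptor and compete with other ligands. Dilution and uptake over 72 hours would tend to weaken this inhibition, so 60% need not represent the integrin's full contribution.

LAP also binds active TGF-β1, so it might instead reduce invasion by removing background growth factor. Medium with 10% serum contains roughly tens of picomolar TGF-β1, which puts LAP in ample excess. However, most of that growth factor is already latent. To explain the result, the small active fraction would have to drive more than half of the invasion in high expressers, almost none in negative cells, and an amount matching the antibody's effect in each line. That is unlikely for an integrin-independent mechanism. Capture of TGF-β activated by αvβ6 itself would fit better, but that activation requires the very binding site for which added LAP competes, so capture would probably accompany receptor blockade.

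The negative cells could also appear resistant simply because they barely invade. This matters only if their vehicle counts approach the counting background, and even then the agreement between LAP and antibody in high and low expressers remains informative.

The supported conclusion is that soluble LAP inhibits αvβ6-dependent invasion, most likely by occupying the integrin as a competing ligand. General removal of background TGF-β1 is a poor explanation for the pattern. The assay leaves open which downstream function is lost, whether adhesion, protease induction or local TGF-β activation. A TGF-β-neutralising antibody arm would be needed only to go further and claim that the effect is independent of TGF-β.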